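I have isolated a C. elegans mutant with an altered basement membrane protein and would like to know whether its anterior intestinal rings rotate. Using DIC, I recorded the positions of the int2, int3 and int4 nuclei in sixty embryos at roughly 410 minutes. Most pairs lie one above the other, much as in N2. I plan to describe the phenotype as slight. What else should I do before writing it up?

Intestinal nuclei can occupy dorsal and ventral positions in a ring that has never turned. Your observations therefore fit anything from normal rotation to nearly total failure. The error rate for your genotype is unknown, so you need to see the cells themselves.

1. Introduce a gut membrane marker and a general membrane marker of another colour.
2. Take confocal stacks roughly eight minutes apart, beginning before 340 minutes, and score at 395–440 minutes.
3. View each ring in cross-section. Draw the midline from the ventral neurons to the hypodermis separating the dorsal muscle quadrants.
4. Accept rotation when both cell boundaries have moved in the same direction, giving a dorsal cell and a ventral cell. Boundaries near the midline indicate failure, and one shifted edge is insufficient.
5. Follow the original right cell to identify reversals. It normally passes dorsally, clockwise as seen from the anterior.
6. List second rings containing three or four cells separately as intercalation failures.

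Include stage-matched wild type, where some rings will be incomplete, and unc-6, where int3 and int4 should almost always fail.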